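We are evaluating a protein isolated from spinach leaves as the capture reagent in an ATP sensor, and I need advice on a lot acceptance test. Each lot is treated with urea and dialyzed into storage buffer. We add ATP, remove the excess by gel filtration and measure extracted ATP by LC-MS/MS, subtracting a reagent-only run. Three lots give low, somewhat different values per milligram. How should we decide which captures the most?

Your present ranking could partly reflect ATP left over from the leaves. Urea and dialysis do not guarantee its removal, and a reagent-only run cannot detect it. The least thoroughly stripped lot could therefore look like your best binder.

Build the test around paired portions of every lot, one given ATP and one given only buffer. Run both in replicate, with a protein-free blank for each. After identical gel filtration, measure protein recovery and extract in 80% methanol with labeled standards. Quantify ATP and ADP against calibrants in a nucleotide-free matrix.

Convert each portion to occupancy as (moles found − moles in its blank)/moles of recovered monomer. Record the exposed occupancy, the unexposed occupancy and their difference on the lot sheet. Rank by the ATP difference, treating lots within replicate uncertainty as tied.

Such residues are poorly documented and may be tiny, so skip the subtraction wherever your measurement shows them to be negligible. Where they are large, use distinctly labeled ATP to reveal exchange. Remember that this test counts only ATP that survives filtration.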